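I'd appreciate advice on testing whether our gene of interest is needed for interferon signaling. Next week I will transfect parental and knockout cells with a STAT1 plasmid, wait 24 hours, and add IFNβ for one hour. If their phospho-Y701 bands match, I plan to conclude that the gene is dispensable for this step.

Matching bands could hide a defect, because transfected STAT1 can be phosphorylated without added interferon or even its receptor. That isn't the rule, and it rests on unquantified blots from a single mouse fibroblast setup, but it is easy to avoid.

First, compare untransfected parental and knockout cells, with and without IFNβ, blotting endogenous phospho-Y701 and total STAT1.

If the plasmid is essential, confirm that it gives little resting signal and clear induction in the parental line. If it fails, judge your gene by the endogenous protein alone.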